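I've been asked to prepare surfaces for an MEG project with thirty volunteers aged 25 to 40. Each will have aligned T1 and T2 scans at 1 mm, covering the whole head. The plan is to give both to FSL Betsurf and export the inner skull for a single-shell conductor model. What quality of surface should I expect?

Two contrasts will steer the same fit, so I should ask what the second contributes. If it only offers a murkier view of an edge that is already plain, it may do harm. Neonatal outer scalp is such a case: adding T2 worsens Betsurf's outline, probably through poor scalp contrast, and thresholding T1 is the safer start.

Is my edge already plain on T1? It isn't, because compact bone and cerebrospinal fluid are both dark there. On T2 the fluid is bright against the bone, so the second image supplies exactly the missing boundary. These are also adult heads, for which Betsurf's paired-image method was designed.

I expect inner skull surfaces good enough for a single-shell model. I'll supply both images and run the standard pipeline.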